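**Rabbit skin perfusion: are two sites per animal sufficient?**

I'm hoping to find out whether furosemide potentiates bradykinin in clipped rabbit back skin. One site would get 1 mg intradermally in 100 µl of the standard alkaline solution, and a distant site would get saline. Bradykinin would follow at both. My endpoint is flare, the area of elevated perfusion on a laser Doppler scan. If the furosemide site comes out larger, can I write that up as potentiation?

**Best answer:** First scan the two injections with bradykinin left out. In healthy human forearm skin, saline injection gives a few square centimetres of flare, and 1 mg furosemide approximately doubles it without itch or a visible bump. Results aren't uniform across labs, and that figure doesn't tell you what rabbits do. If they share the response, your drug site could be larger with no potentiation at all.

1. In a few animals, inject 100 µl of drug and 100 µl of 0.9% saline at matching, well-separated sites. Note swelling and any scratching separately.
2. Image before injection and each minute for ten minutes. A 25 cm² field works on forearms and is a reasonable starting point.
3. Threshold each site at its baseline pixel mean plus two standard deviations, and measure the unbroken area above that around the needle mark.
4. Subtract saline from drug within each rabbit, adding animals if scatter hides the answer.

If the areas agree and neither site swells or seems itchy, use your two-site design.

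If not, I'd begin by trying drug and saline each with and without bradykinin, along with a vehicle site matched for pH. Calculate (drug with bradykinin − saline with bradykinin) − (drug only − saline only). A clearly positive answer points towards potentiation. An answer around zero can't rule it out, since two responses can occupy the same skin.

**Comment:** What makes the human flare? If it's only the high pH, could I adjust that and skip the pilot?

**Reply:** The cause is unsettled. The drug might trigger a local nerve reflex, or the alkaline formulation might irritate skin or widen vessels. Either would confuse your comparison, so the pilot is needed whichever is right. The vehicle site helps tell them apart afterwards. Run the pilot with the exact solution you intend to use.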